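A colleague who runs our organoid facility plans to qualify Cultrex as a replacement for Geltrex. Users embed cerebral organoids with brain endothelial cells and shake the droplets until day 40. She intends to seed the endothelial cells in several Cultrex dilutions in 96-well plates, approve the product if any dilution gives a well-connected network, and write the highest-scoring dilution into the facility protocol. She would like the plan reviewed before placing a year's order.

This test could fail the matrix we already use. In 80% Geltrex the endothelial cells barely connect on their own, yet organoids embedded with them develop surface networks. It could also approve a gel that users cannot handle. Cells alone do best in dilute Geltrex, but even 60% droplets, which generally give more branching on organoids, break easily during collection and shaking.

Cultrex will not necessarily behave the same at the same percentage, so qualification should reproduce what users do. I would embed about ten organoids each in 60% and 80% Cultrex, with 80% Geltrex as the reference, all from one batch and at one cell dose. An additional 80% Cultrex group without added cells, fed identically, will show what the organoids make themselves. Regular users should collect and shake the droplets, log breakages, and stain for CD31 on day 40. No dilution should be excluded on its plate score.

Hold the order until then. Approve 80% Cultrex if it matches the reference for survival and networks, and prefer 60% only if it stays intact and improves the networks.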